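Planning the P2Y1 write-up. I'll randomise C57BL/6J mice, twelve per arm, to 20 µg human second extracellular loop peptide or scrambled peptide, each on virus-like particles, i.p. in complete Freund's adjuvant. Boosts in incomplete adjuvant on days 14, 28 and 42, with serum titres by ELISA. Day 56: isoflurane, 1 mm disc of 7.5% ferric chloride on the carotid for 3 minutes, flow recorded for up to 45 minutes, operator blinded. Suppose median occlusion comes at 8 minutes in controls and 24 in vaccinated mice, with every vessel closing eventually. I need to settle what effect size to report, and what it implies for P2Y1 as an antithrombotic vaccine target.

Let's start with what the ferric chloride model assumes. It was established in rodent arteries, and reading a delay as reduced platelet function presumes enough circulating platelets and comparable vessels. C57BL/6J mice are standard material, and eight minutes is a reasonable control time. Freund's adjuvant causes inflammation, but both arms receive it along with the same particles.

Do our vaccinated mice still have enough platelets? Antibodies against a platelet protein could clear them. However, P2Y1 is sparse, at roughly hundreds of copies per platelet, compared with tens of thousands for the glycoproteins usually targeted in immune thrombocytopenia. Carotid occlusion also tolerates considerable platelet loss, so we would probably need a fall of roughly 70 to 80% or more to triple the time. That is unlikely with so sparse an antigen, and a routine blood count would document it.

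Next, can antibodies to a human peptide recognise the mouse receptor? The second extracellular loop is highly conserved, exposed and involved in ligand binding, so cross-reactive inhibition is plausible. Peptide ELISA alone doesn't prove it, but delayed occlusion with eventual closure fits reduced P2Y1 function, since P2Y12, thrombin and collagen pathways remain available.

We should report a threefold longer median occlusion time, 24 versus 8 minutes, an absolute delay of 16 minutes. Every vessel closed within the recording window, so there is no censoring. We can give bootstrap confidence intervals from the individual times, with Kaplan–Meier curves and a log-rank test. This supports P2Y1 as a candidate antithrombotic vaccine target, with vaccination delaying arterial occlusion in mice without preventing it. Reduced ADP-induced shape change and aggregation would confirm the mechanism, while bleeding, durability and reversibility need assessing before we make therapeutic claims.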